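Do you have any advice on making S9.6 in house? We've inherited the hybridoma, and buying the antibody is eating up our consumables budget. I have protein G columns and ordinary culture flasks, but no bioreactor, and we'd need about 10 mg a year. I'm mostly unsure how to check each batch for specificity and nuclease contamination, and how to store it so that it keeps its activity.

Ordinary flasks are plenty. Hybridomas typically yield 10 to 50 mg per liter, so one or two liters should cover your year. Test for mycoplasma and freeze a bank first, then adapt to serum-free medium or ultra-low IgG serum, because bovine IgG copurifies. Harvest at about 50% viability, filter, and load onto protein G. Elute with 0.1 M glycine, pH 2.7, into one-tenth volume of 1 M Tris, pH 8.5, and promptly dialyze into PBS. If yields are poor, reclone by limiting dilution.

Check purity by SDS-PAGE, then dot blot dilutions of hybrid, dsDNA and dsRNA alongside your commercial antibody. Some dsRNA binding is inherent to S9.6. The deciding test is DRIP-qPCR at two positive loci and one negative, looking for comparable recovery that RNase H abolishes.

For nucleases, incubate a few micrograms with intact RNA, supercoiled plasmid and a hybrid in magnesium-containing buffer for two hours at 37°C, then run gels beside buffer-only controls. If you see degradation or nicking, repurify with a 0.5 to 1 M NaCl wash or add size exclusion.

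Store small aliquots at about 1 mg/mL at −80°C and avoid refreezing. A working stock in 50% glycerol keeps well at −20°C. Save some commercial antibody now as your reference.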